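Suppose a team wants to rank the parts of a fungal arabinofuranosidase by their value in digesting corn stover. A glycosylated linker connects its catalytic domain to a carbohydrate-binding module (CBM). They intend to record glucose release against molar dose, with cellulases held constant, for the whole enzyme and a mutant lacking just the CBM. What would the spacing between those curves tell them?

Doses giving equal yield form ratios that multiply. Call them F for the whole enzyme, L for domain plus linker, and B for bare domain. Then

L/F = (B/F) × (L/B).

The planned spacing therefore combines the net benefit of CBM plus linker with the leftover linker's apparent effect. For one fungal xylanase on dilute milled straw at low conversion, L/B is around four. Findings vary among laboratories, and this enzyme's factor needs measuring. Build the bare domain too, titrate all three on stover, and report both factors unless L and B agree within error.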